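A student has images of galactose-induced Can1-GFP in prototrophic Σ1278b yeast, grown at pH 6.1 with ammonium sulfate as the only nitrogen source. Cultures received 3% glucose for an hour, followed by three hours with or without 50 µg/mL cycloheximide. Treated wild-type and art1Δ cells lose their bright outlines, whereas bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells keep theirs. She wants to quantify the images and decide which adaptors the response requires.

Compare each strain with its untreated control, and read the deletions at face value: this response requires Bul1/2. The calculation follows from how the images arise.

1. Start with the source of the signal. Glucose shuts off the galactose-inducible promoter, and the hour's wait lets existing Can1-GFP reach the surface. Later changes therefore mainly reflect movement of that pool.

2. Separate the two locations. Draw two concentric ellipses on each cell, one enclosing the plasma membrane and one just inside it. Mean membrane intensity, M, is the difference between their total intensities divided by the difference between their areas. Mean internal intensity, I, is the inner total divided by the inner area.

3. Form the ratio R = M/I. Endocytosis moves fluorescence inward, so R falls, while a cell's overall brightness largely cancels out.

4. Allow for different starting distributions. For each strain, calculate Q = mean treated R / mean untreated R. A value well below one indicates internalisation, and a value near one indicates little net movement.

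5. Ask whether the deletions can reveal the adaptor. They can fail to do so when cycloheximide is given to proline-grown cells, which appear to internalise Can1 without Art1 or Bul1/2. Arginine, and possibly lysine or histidine, can also introduce Art1 dependence. Her only nitrogen source was ammonium, so neither complication applies, and she has no reason to change the medium or stimulus. Cycloheximide raises TORC1 activity even from this baseline.

6. Interpret Q across the panel. Low values in wild type and art1Δ show that Art1 is dispensable. Values near one in bul1Δ bul2Δ and the triple mutant show that the Bul pair is needed. Retention in Rsp5-deficient cells fits their role in recruiting that ubiquitin ligase.

If the ratios match the visible pattern, she can report Bul1/2-dependent, cycloheximide-induced endocytosis on ammonium from the images she already has.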